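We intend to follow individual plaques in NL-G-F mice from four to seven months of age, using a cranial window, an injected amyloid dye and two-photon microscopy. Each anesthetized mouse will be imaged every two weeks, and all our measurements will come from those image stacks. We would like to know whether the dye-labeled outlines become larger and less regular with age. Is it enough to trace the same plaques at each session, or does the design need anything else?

Tracing the same plaques is the right approach. Plaque outlines in this line do need an extra check in formic-acid-treated paraffin sections, where paraformaldehyde gives diffuse Aβ38 halos and Bouin's or Davidson's fluid gives compact plaques. Your images, however, come from living brain. No fixative has touched it, so comparing fixatives would add nothing to these measurements, whatever causes the difference in sections. Keep dye delivery, imaging settings and tracing rules consistent, relocate each plaque by its neighboring vessels, and go ahead with analyzing size and shape over time within each mouse.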